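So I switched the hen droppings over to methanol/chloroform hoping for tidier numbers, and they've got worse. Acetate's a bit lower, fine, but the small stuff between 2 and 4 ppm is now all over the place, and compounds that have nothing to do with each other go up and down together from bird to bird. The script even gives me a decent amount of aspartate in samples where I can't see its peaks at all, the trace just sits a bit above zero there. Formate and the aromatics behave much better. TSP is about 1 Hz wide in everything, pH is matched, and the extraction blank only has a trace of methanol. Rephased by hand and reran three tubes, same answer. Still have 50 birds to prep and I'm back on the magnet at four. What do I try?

Try a local baseline correction first, because your script is almost certainly counting a broad hump as metabolites. That explains the phantom aspartate and unrelated compounds moving together. Methanol/chloroform can make this worse, even with sharp TSP. It's probably polysaccharide, mucin or peptide material staying in the aqueous layer, with lipid or interphase carryover next on the list.

Hold off on the 50 and use your two worst samples plus a good one:

- Before four, overlay their spectra at high gain and reintegrate with a baseline anchored either side of each peak. The invisible aspartate should fall to about zero.
- Split each extract. Put half through a 3 kDa filter at about 14,000 g for 30 minutes at 4 °C, using extract already dried and redissolved in buffer. Rinse the filters ten times first to remove glycerol (allow an hour), and include a filter blank.
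- At four, run both halves normally at matched dilution, then run CPMG with about 80 ms total echo time on the unfiltered halves.

If filtering flattens the floor, prep the rest by buffer extraction and ultrafiltration, adding TSP afterwards. That also avoids losing acetate during drying. Redo the earlier birds too, since recoveries differ. Broad humps near 0.9 and 1.3 ppm suggest lipid, so spin harder and stay clear of the interphase if you keep the chloroform.

If filters are scarce, subtract from each point the minimum within about 175 Hz either side (at 700 MHz), rezero on a signal-free region and exclude the area around water. That width may not suit hens, so tune it against your filtered halves. Without filters, use CPMG throughout for relative comparisons, or fit peaks with a background term. Either way, report invisible peaks as not detected.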